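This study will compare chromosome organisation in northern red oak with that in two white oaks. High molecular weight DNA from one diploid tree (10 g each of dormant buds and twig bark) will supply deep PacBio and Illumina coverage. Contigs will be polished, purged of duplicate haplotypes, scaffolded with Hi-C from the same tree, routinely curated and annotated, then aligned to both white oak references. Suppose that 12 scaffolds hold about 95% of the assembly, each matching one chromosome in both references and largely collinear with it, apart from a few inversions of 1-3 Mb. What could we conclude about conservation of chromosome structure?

Long PacBio reads span most repeats, giving contigs whose internal order rests on overlapping sequence. Hi-C then measures how often pieces of DNA lie close together in the nucleus. Contacts are much more frequent within chromosomes than between them and fall steeply with distance, which allows contigs to be grouped, ordered and oriented. Neither step uses the white oak references, so the red oak structure is obtained independently of the genomes it will be compared with.

Could scaffolding errors give a false picture? Wrong joins do occur, but large ones leave conspicuous breaks or off-diagonal blocks in the contact map, which routine curation corrects. Purging duplicate haplotypes and using one tree for all the data remove further sources of confusion. Most importantly, errors push in the opposite direction from this result. Joining different chromosomes would look like a fusion or translocation, and misordering contigs would disrupt collinearity. To create false conservation, mistakes would have to undo real rearrangements and happen to reproduce the order in both white oaks. That is not a credible explanation for agreement across 12 chromosomes.

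We will therefore conclude that large-scale chromosome structure is strongly conserved between this northern red oak and the two white oaks. The 12 scaffolds match the haploid chromosome number of oaks and hold about 95% of the assembly. Their one-to-one correspondence indicates that no fusions, fissions or large translocations distinguish these genomes, despite tens of millions of years since the red and white oak lineages separated.

The few 1-3 Mb inversions will be reported as candidate local differences. Each covers only a small part of a chromosome tens of megabases long, and the conclusion does not depend on them: chromosome number, content and overall sequence order have been retained.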